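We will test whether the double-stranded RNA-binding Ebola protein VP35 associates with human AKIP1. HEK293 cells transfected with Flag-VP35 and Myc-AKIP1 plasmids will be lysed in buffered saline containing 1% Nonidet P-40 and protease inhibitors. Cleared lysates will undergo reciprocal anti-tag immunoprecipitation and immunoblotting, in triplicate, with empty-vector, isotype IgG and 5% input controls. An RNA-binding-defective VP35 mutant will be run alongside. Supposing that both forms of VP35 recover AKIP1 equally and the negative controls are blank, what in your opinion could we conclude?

The first alternative I would consider is an RNA bridge. Your lysis buffer has no nuclease, so an RNA-binding bait could bring down another protein simply because both sit on the same RNA, and neither IgG nor empty-vector controls would reveal it. Your mutant addresses this, though. If VP35's grip on double-stranded RNA provided the link, recovery should fall substantially when that grip is lost. For bridging to survive as the explanation, the mutant would have to retain enough binding to give undiminished recovery. That is unlikely for a validated mutant, provided expression and bait recovery are comparable and the blots are not saturated. VP35 does oligomerise, but these cells have no wild-type VP35 to lend the mutant its activity. Nuclease treatment would be corroboration, and I would not consider it a prerequisite.

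The other consideration is that both proteins are overexpressed and then mixed in a detergent lysate, where they could meet after lysis or be joined by a third cellular protein. Blank controls and reciprocal recovery make sticking to beads or antibodies an unlikely explanation, but they cannot distinguish direct contact from a shared complex. This limits how far the claim extends without undermining the association you set out to test.

I would conclude that tagged VP35 and AKIP1 specifically associate in lysates of co-transfected HEK293 cells, and that the association does not require VP35's double-stranded RNA-binding activity. It is most likely mediated by protein contacts. Calling it direct would take purified proteins, and the experiment does not yet show that it occurs at native AKIP1 levels or has a functional consequence.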